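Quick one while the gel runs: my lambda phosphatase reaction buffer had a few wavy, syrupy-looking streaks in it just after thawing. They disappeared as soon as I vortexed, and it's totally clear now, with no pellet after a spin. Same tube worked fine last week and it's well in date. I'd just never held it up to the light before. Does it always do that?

Yes, it almost certainly does that every time it thaws, and your buffer is fine. Freezing concentrates the salts and other solutes away from the ice, so a freshly thawed tube contains dense and dilute layers. They bend light differently as they mingle, giving those syrupy streaks, called schlieren.

Go ahead and use it. Just thaw it completely and vortex each time before pipetting, since drawing from an unmixed tube changes the concentration of both what you take and what you leave behind.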